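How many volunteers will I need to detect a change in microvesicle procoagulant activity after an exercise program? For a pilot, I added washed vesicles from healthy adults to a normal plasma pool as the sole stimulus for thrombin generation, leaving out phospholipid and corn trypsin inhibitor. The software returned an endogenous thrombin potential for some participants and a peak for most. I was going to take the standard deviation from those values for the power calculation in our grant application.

Ordinarily you would use that standard deviation, but here it reflects missing weak samples and noisy, inflated peaks from unfinished curves. The pool's tissue factor pathway inhibitor is holding the reaction back. Repeat the pilot after incubating the plasma with antibodies that block this inhibitor, for 15 minutes at 37°C, titrating from 100 µg/mL. Draw the pool into low-contact-activation citrate tubes, and keep omitting both additives. Evidence is limited, so verify flat treated blanks and completed volunteer curves. Then calculate your sample size from the variability of within-person changes in peak.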